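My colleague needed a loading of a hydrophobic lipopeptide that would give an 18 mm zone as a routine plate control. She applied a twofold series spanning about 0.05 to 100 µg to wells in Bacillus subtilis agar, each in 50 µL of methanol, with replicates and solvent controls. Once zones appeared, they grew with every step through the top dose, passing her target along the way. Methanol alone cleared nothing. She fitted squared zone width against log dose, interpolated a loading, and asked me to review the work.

The customary analysis is the straight line she fitted, and its weakness is that it assumes more compound always gives a bigger zone. Hydrophobic peptides delivered from solvent sometimes break that assumption, peaking at an intermediate load and showing nothing at a high one. Evidence on how often this happens is thin, so the measurements have to settle it for each system. Where there is a decline, a rising fit misleads, and the report should give both ends of the active range and the best dose.

Her measurements do settle it. The series covers more than three orders of magnitude, and the zones keep growing through the highest load. There is no decline in that range, and her target lies inside it. Her choice of analysis is right, so I reviewed it in the ordinary way.

1. Confirm that the volume was constant and the solvent wells were blank, so that differences in clearing can be attributed to the peptide.
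2. Convert each diameter to a width, using w = (zone diameter − well diameter)/2.
3. Plot all doses, then fit w² = a + b log10(dose) to those with measurable zones. The low-dose blanks stay on the plot as being below detection.
4. Inspect the residuals for curvature and for differences between plates.
5. Convert the target to a width. With her 6 mm wells, an 18 mm zone has w = 6 mm, so the required dose is 10^((36 − a)/b).
6. Check that the answer falls between the tested doses whose zones bracket 18 mm.

I told her to go ahead with the interpolated loading, keeping the organism, agar depth, inoculum and solvent volume the same. The calibration applies within the range she measured, which is all this control requires.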